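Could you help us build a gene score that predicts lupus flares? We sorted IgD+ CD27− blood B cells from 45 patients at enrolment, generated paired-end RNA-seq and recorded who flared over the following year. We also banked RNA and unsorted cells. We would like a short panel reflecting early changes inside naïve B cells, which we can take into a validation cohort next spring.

Most people would start by fitting a penalised regression to the expression matrix. That could select genes that merely count memory cells inside your gate, and post-sort reanalysis with the same markers would never reveal it. I suggest this order.

1. Reconstruct each patient's receptors, sequencing banked RNA where coverage is poor. Computational CITE-seq gates can be almost one-third memory, although physical sorts seem much purer. The evidence is inconsistent, so measure yours.
2. Estimate the share of switched or substantially mutated sequences, including mutated IgM. A mutation or two is insufficient evidence, and raw read counts exaggerate plasmablasts.
3. Compare that share between patients who flared and those who did not.
4. If it differs, select genes with and without adjusting for it, and confirm the finalists in single cells with unmutated receptors. A composition score might predict flares, but it would not demonstrate changes within naïve cells.
5. Keep your gates for validation unless contamination appears. Additional CD20, CD21 and CD24 gates sacrifice yield, have only computational support outside autoimmunity, and cannot replace step 3.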